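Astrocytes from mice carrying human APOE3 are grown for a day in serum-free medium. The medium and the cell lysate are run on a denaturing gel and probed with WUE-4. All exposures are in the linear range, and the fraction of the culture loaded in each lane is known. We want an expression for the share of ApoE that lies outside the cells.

Write signal as S = kA, where A is amount and k is antibody response. Sialylation lowers k for WUE-4, even after denaturation. Thus S(medium)/S(lysate) equals the amount ratio multiplied by k(medium)/k(lysate), which falls below one if secreted ApoE is more sialylated.

Removing sialic acid equalizes k. Incubate matched aliquots of both fractions with neuraminidase or buffer alone, and blot them together, confirming that further digestion adds nothing. Each digested/mock ratio measures that fraction's bias. With digested medium and lysate signals M and C scaled to the whole culture, the share outside is M/(M + C).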